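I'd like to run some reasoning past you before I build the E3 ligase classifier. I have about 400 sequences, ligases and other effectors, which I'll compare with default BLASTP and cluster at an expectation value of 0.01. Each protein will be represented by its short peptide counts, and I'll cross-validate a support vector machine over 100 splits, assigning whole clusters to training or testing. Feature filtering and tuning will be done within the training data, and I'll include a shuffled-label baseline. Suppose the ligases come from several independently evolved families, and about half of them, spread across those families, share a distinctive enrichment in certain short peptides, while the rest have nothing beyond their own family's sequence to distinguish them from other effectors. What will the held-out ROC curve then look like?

I'd expect a curve with a knee. It should climb steeply to about 50% sensitivity at a low false-positive rate, then run roughly straight to the top right corner, giving an AUC of around 0.75.

I get there by thinking about what survives when a whole cluster is held out. The peptide enrichment is shared across families, so the model can learn it from the training families and recognise it in a new one. Those ligases go to the top of the ranking and make the steep section. The others have only their family's own sequence to identify them, and their relatives are held out with them. They should land among the other effectors, so lowering the threshold picks them up at about the same proportional rate as the negatives. If half the ligases rank almost perfectly and half rank at chance, the area is 0.5 × 1 + 0.5 × 0.5, or 0.75.

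I do wonder whether BLASTP clustering could split a family and let the model recognise that second half through relatives left in training. For that to lift the curve, though, the separated relatives would need to share plenty of short peptides while failing to align at an expectation value of 0.01. That is a permissive cutoff in a set of only 400 sequences. Homologues it misses will be so diverged that they share few peptides beyond chance, and BLASTP is generally better at detecting such relationships than peptide counts are. So I wouldn't expect enough leakage to change the shape.

With filtering and tuning kept inside the training data, the shuffled baseline should lie near the diagonal. Your real curve will be somewhat stepped, and its knee will be rounder and the area a little lower if the enrichment overlaps with that of other effectors. At a strict threshold, you should recover about half the ligases with few false positives.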